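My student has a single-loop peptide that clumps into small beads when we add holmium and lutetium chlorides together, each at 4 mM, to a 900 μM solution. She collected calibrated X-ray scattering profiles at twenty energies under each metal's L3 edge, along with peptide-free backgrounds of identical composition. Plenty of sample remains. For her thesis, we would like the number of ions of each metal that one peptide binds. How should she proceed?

She should allow for metal that sits in the beads without being attached to peptide. At nearly nine ions per loop, chloride salts may concentrate there beyond the level her backgrounds account for. A one-phase sphere would call all this metal bound, even with counterions included, and could be an order of magnitude too high.

Start with the holmium edge. After background subtraction, use the dispersion corrections f′ and f″ to decompose each q point as I = I_S + 2f′I_C + (f′² + f″²)I_R. Valid terms satisfy I_R ≥ I_C²/I_S.

Next comes the step that matters most. Fill lognormally sized spheres with a peptide·Lnₓ complex at volume fraction φ₁, peptide-free LnCl₃ at φ₂, and water in the remainder, where Ln means lanthanide. Assign the solutes independent mass densities dᵢ. Their formula masses Mᵢ and electron counts Zᵢ give:

nᵢ = φᵢdᵢN_A/Mᵢ

Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_w, with ρ_w = 0.334 e/Å³

n_Ln = xn₁ + n₂

Both metals contribute mass and electrons, but only the metal being probed counts toward the resonant density.

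She can then match I_S, I_C and I_R simultaneously to Δρ²P, Δρ·n_Ln·P and n_Ln²P. The factor P = rₑ²N⟨V²F²⟩ combines the classical electron radius, bead concentration, bead volume and normalized sphere amplitude. Let x, N, d₁, d₂, φ₁, φ₂, mean radius and spread float. The thesis should quote x, because n_Ln/n₁ puts the salt back in. Repeat at the lutetium edge.

Because complex and salt have the same form factor, several divisions of the metal may fit equally well. She should refit at a series of fixed x values and present chi-squared under different realistic limits on densities and fractions.

Finally, neither metal's x multiplied by the aggregated peptide concentration may exceed 4 mM. Support for this model is still narrow, and the salt has not been seen directly. Have her spin down, wash and resuspend the spare beads for ICP-OES and ultraviolet peptide measurement. Those ratios take priority wherever the fit leaves x uncertain.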